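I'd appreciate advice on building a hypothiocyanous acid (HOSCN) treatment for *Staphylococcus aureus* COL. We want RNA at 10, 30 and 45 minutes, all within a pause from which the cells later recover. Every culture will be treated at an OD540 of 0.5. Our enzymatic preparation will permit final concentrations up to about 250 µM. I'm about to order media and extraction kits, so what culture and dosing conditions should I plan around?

People usually worry about variable cell numbers detoxifying different shares of the dose, but your fixed density takes care of that.

Think instead about committing to a medium before seeing how cells respond in it. With a concentrated reagent, a poor choice just means adding extra. With a dilute one, it can put the effect out of reach. And a catalogue formulation won't reliably warn you, because sensitivity emerges from the whole mixture together with the organism adapted to it.

For a thiol-reactive oxidant, the attractive purchase is RPMI, which offers little reduced thiol to waste it on. You would then exhaust your dose range without obtaining a pause for any of the three harvests.

Order LB. Against chemical intuition, HOSCN inhibits COL more strongly in that broth, with a lag of around an hour at 135 µM and two hours at 250 µM before normal growth returns. RPMI supplemented with iron and glutamine gives no appreciable lag even at 250 µM, and probably needs at least twice the LB dose. We don't know whether the difference lies in the liquid or the cells.

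Make the HOSCN fresh, filter out the enzyme, and measure its concentration by bleaching of 2-nitro-5-thiobenzoate. Divide three independent LB cultures among 0, 95, 135, 175 and 250 µM, topping up with buffer to equal volumes, and record OD for four hours. Take a dose that stalls growth well beyond 45 minutes while keeping viable counts at or above their starting level, most likely 175 µM.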